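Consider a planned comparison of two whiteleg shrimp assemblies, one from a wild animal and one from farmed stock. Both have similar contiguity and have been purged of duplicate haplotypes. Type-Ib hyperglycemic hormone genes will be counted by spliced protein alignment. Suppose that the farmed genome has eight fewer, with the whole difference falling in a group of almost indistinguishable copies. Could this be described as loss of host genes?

The difference is confined to copies that look interchangeable, and the method sees only their exons. Whenever a gene forms part of a larger repeated structure, its number rises and falls with that structure. Two genomes may then give different totals while having exactly the same native genes.

Whiteleg shrimp carries such a structure, an integrated nimavirus containing a type-Ib gene. How much its abundance varies among stocks is uncertain, but eight fewer insertions would look just like eight hormone genes lost, and might invite a story about domestication.

Loss cannot be claimed until the surrounding unit has been identified and counted, because even spliced, intact copies may represent one viral gene. Align the group's flanks, build a consensus out to both termini, and check it for viral genes. For each assembly, estimate element number as nonoverlapping matched length divided by consensus length, with half the junction count as a cross-check. If the virus explains the gap, the estimates should differ by about eight, and the wild animal's extra genes should lie inside elements. Exclude confirmed viral copies from both totals, mark doubtful fragments as unresolved, and assess loss among the genes left.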